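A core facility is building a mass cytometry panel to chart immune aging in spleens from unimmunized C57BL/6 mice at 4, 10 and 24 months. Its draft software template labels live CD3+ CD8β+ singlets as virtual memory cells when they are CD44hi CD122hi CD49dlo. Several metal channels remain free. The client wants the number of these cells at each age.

**1. What would the template actually count?**

It would count Ly49− virtual memory cells together with a substantial population of Ly49+ regulatory CD8 cells. Both meet that definition, whether the antibodies carry metals or fluorophores.

**2. Why does using one template for all groups fail to cancel the error?**

The regulatory population crests near 10–12 months and then falls, while virtual memory cells continue rising. Their sum exaggerates the early gain and can hide the later one. Genotype comparisons suffer too, since only the Ly49− population evidently depends on T-bet.

**3. What should the facility change and verify?**

It should assign free channels to anti-Ly49 clone 14B11 and Helios, then divide the gate by Ly49, using naive CD8 cells as the negative reference and NK cells as the positive. For each animal, multiplying each subset's share of live cells by the viable spleen count gives its number. Because published findings are inconsistent, staff should confirm that Helios is enriched in the Ly49+ subset and plot both age curves themselves.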